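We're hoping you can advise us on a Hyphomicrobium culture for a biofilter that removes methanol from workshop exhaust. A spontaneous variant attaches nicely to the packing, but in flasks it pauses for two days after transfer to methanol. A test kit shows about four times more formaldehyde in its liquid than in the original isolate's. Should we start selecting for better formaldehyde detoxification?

First establish that there is an excess inside to detoxify. Your kit responds equally to overflow from overloaded cells and to escape from viable cells with normal contents.

1. Set up both isolates in identical medium near OD600 0.2, because thin, paused cultures give too little pellet.
2. Throughout the pause, take colony counts and 5 mL samples at two- to three-hour intervals. Centrifuge promptly and remove every drop, keeping the liquid for formaldehyde and formate measurements.
3. Break the cells by bead-beating in a small, known volume of cold buffer. Assay the clarified extract with Purpald followed by periodate, reading at 550 nm against fresh standards.
4. Find the internal concentration from extract concentration × buffer volume ÷ (cell number × average cell volume).

Detoxification is worth pursuing if the variant holds more than the original and loses viability. If it matches the original on both while shedding formaldehyde and formate, investigate carbon loss. Support for this distinction is limited to correlations in Methylobacterium, so rely on your own control and confirm that you can recover formaldehyde spiked into your extracts.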